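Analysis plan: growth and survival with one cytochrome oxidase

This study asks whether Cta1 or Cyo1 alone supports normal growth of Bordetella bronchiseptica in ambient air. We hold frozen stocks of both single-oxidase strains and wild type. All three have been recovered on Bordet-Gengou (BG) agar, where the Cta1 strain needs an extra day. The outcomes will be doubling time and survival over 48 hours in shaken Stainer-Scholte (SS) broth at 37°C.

All primary comparisons will use cultures passaged once on SS agar. The Cta1 strain does not grow in SS broth directly from BG, but grows at about the wild-type rate after this passage. Direct inoculation would therefore misclassify a sufficient oxidase.

We will allow that strain 72 hours on BG, start wild type a day later, and check hemolysis. Every strain will then be restreaked on SS containing 1.5% agar and the broth's supplement. Plates will be inspected daily, provisionally for two to three days. At least three single-colony broth starters per strain will be grown and diluted to an OD600 of 0.1.

Doubling time will be ln(2) divided by the exponential-phase slope of ln(OD600) against time. Survival will come from viable counts on SS agar, because viability falls after about 30 hours with little change in turbidity.

Since the passage effect is an unexplained, qualitative observation, we will also inoculate broth at equal density from both agars. Recovered cultures will be sequenced against their parents for suppressors. Inability to grow will be reported only if both routes fail.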